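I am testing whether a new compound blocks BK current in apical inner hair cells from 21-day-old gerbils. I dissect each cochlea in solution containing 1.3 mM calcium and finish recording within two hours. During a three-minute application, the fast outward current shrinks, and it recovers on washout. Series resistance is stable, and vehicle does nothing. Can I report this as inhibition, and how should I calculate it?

Report it as reversible inhibition, using each cell as its own control. Measure leak-subtracted current near −25 mV, 0.7–1 ms after stepping from −84 mV, and calculate fractional inhibition as 1 − (current in drug ÷ baseline current).

Inner hair cells do lose BK and regain the immature current I_K1 when cultured for days in millimolar calcium, which suppresses their resting transducer current. Yours are recorded within two hours of dissection, far too soon for that regression. Keep your usual solution and go on to a concentration–response curve.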